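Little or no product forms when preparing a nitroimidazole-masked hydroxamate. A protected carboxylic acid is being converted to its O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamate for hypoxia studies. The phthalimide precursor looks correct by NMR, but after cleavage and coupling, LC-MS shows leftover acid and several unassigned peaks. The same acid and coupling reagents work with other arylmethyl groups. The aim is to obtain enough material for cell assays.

The likely cause is decomposition of the nitroimidazolylmethyl hydroxylamine released from the phthalimide. A stronger coupling agent cannot replace a lost nucleophile, and the breakdown is too poorly understood to rely on lower temperatures or faster transfers.

The remedy is to reverse the order and alkylate the hydroxamic acid.

1. Keep amine and indole nitrogens Boc-protected so that they do not compete.
2. Form the hydroxamic acid in dry THF with carbonyldiimidazole (1.5 equivalents, one hour) and then hydroxylamine hydrochloride (2 equivalents, 18 hours).
3. Generate its anion with NaH (1.0–1.1 equivalents) over 20 minutes in dry DMF at −5 °C. Limit the scale and never heat, because thermal runaway can occur.
4. Add the chloromethyl nitroimidazole (1.0–1.1 equivalents), avoiding all contact with this alkylator. After 18 hours at ambient temperature, about 70–85% of O-alkyl product is typical. Experience covers only one scaffold, so test a portion first.
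5. Deprotect with TFA and triisopropylsilane in dichloromethane, then purify by reversed-phase HPLC.

Alkylation should add 139 Da. If it adds 278 Da, cut back the base and chloride. Establish O-attachment by carbon NMR, since mass alone cannot.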